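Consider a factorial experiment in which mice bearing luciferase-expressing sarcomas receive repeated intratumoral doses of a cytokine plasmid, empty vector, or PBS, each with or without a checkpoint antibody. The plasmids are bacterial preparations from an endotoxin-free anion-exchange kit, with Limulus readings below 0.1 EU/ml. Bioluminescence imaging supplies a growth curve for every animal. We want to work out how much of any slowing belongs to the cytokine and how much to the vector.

Light output tracks living tumor cells, which are affected by everything in the syringe. As a rough model, write the reduction in growth rate as G + D + C, for the gene product, the DNA itself, and co-purified bacterial material.

Empty vector against PBS measures D + C. Calling this a CpG effect assumes that C is zero, which a negative Limulus test cannot establish because it misses some immunostimulants. Subtracting empty vector is also insufficient, since a contaminant may act as an adjuvant for the cytokine or antibody and break the additivity.

We therefore need to reduce C while leaving the sequence unchanged. Triton X-114 phase separation offers that. Treat both plasmids identically, with endotoxin-free reagents:

1. Mix the detergent with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C, then retain the bottom layer without the cloudy interface. Complete three rounds and refrigerate.
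2. Adjust DNA to 0.8 mg/ml in TE, then add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex with 0.03 volumes of detergent. Allow 15 minutes on ice and ten at 37°C.
4. Centrifuge for two minutes at 400 × g at room temperature, because cold remixes the phases. Collect the upper layer, and extract it twice more.
5. Pellet with 0.7 volumes of room-temperature isopropanol and rinse with cold 70% ethanol. Dissolve in TE for one to two days at 4°C, then dilute in PBS.

Now image pilot groups given PBS, unextracted vector, or extracted vector, matching batch, dose, and supercoiled fraction. The gap between the vector curves estimates C. Any remaining delay is a candidate for D, and extracted cytokine plasmid against extracted vector estimates G.

The contaminant is unidentified and the evidence comes from one laboratory, so rely on your pilot for the size of C.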